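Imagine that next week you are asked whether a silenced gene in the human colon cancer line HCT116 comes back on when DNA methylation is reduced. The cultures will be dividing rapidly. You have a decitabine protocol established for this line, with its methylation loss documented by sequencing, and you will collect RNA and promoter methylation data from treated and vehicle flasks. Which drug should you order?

Think about when the choice of inhibitor becomes a project in itself. It happens when you carry a mammalian drug into something like an early *Owenia* or *Nematostella* embryo. In those invertebrates, cytidine analogs disrupt development while taking away little methylation. Anyone who judges success by deformity ends up studying sick embryos with methylated genomes, so there you compare several compounds and measure what each removes.

Now look at what you have been handed. Your protocol was established in these very cells, and the evidence behind it is a measurement of methylation. Your cultures are also dividing, which decitabine needs, because it enters DNA during replication and traps the maintenance methyltransferase. The question that a compound screen would answer has already been answered.

So follow the established dose and schedule, keep your vehicle flasks, and collect independent replicates. Read promoter methylation alongside expression, as you planned, and record viability as you would for any drug. Slower growth would not cancel a measured loss. Order the decitabine and run the experiment.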